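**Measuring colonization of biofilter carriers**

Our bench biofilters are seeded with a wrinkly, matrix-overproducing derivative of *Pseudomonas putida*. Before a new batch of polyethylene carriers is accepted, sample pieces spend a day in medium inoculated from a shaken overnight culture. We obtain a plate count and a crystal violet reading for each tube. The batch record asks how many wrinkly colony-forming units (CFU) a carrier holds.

The usual practice is to enter the whole plate count, assuming that a wrinkly starter and an attachment step ensure wrinkly cells. Yet variants making less matrix can spread during shaking and settle among the producers. For *P. fluorescens wspF* mutants, a smooth minority of about a third is plausible within two days. Support for that estimate is slight and does not extend to our strain, so steps 3 and 6 must never be skipped.

1. Pick a minimum of three wrinkly colonies into separate overnights, and use them directly. Further subculturing gives variants more opportunity.
2. Disperse the flocs, because the liquid between them may overrepresent smooth cells. Begin with 10 seconds of sonication at 30% amplitude, and tune it by microscopy and viability checks.
3. **Plate each seed culture and score its colony forms.** This establishes what the carriers actually received.
4. Make a 1:100 dilution in tubes holding two carriers, one for each readout. Shake for 24 hours at 28°C.
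5. Vortex the first carrier in a measured volume and plate a dilution series. Confirm dispersal, since clumping hides wrinkly cells.
6. **Keep separate smooth and wrinkly tallies.** Grow the parent alongside, because appearance changes with colony age.
7. Give the second carrier 15 minutes in 0.1% crystal violet and three washes, then elute in 95% ethanol and measure absorbance at 590 nm. This captures the whole population's biomass, which need not follow CFU.
8. Multiply each tally by the dilution factor and by recovery volume / plated volume to obtain CFU per carrier.
9. Enter total CFU, wrinkly CFU, and smooth / total for every tube. Set the seed fraction beside them to show when any shift happened. Because the types may interact, do not present wrinkly CFU as pure-culture performance.
10. Restreak smooth colonies to see whether they breed true. Where origin matters, sequence the original mutation, which suppressors retain but parental contaminants and true revertants do not.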